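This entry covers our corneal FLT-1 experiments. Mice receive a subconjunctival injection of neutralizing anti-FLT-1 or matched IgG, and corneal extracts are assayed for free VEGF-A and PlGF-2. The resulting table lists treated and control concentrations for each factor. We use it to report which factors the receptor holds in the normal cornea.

1. Load each ligand onto separate FLT-1-coated wells before adding antibody, because preventing binding does not prove release.
2. Add antibody at tissue-relevant doses, or isotype, for six hours. Keep ligand constant so that dilution cannot explain losses.
3. Wash, detect retained ligand, and subtract background. Calculate displacement as 1 − (antibody / isotype) for every ligand, since one may leave while another stays, even at overlapping sites.
4. Report a flat corneal level as inconclusive unless that ligand was displaced, because an unreleased pool is invisible to a free-ligand assay.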